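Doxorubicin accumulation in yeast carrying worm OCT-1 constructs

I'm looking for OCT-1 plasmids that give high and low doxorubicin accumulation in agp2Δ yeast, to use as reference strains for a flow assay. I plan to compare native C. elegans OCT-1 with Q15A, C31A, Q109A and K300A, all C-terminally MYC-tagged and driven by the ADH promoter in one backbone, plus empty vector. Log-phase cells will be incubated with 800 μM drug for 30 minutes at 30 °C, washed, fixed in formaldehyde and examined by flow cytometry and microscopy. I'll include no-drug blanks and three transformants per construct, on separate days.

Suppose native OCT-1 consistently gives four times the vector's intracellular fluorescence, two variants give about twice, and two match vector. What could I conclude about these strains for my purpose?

Let's ask what the cytometer sees, which is doxorubicin fluorescence remaining after washing and fixation, plus autofluorescence. If OCT-1 did nothing, every strain would look like vector. The blanks handle autofluorescence, and microscopy distinguishes internal drug from drug stuck to the wall.

What else could brighten a strain? Damaged cells flood with doxorubicin, so a few could inflate the mean. They would form a separate bright population, though, and we can use medians and inspect the histograms. A consistent fourfold shift across the population is unlikely to arise that way. Conversely, DNA binding quenches doxorubicin and processing loses some, so fourfold fluorescence needn't mean exactly fourfold drug. With the same host and handling, that is unlikely to reverse the ranking.

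We might also wonder whether the variants simply make less protein or deliver less to the membrane. That is quite possible and could explain their whole deficit, but it would matter only if we claimed that those residues drive transport. A reference strain needs a reproducible signal, whatever the cause.

So we can conclude that you have usable references under this protocol. Native OCT-1 is the high strain, the two twofold variants are intermediate, and the two matching vector are low, with no detectable accumulation above the host's baseline. We'd use native and empty vector as the main pair, adding an intermediate variant if useful, and keep plasmid selection, drug exposure and fixation constant. A MYC blot is needed only if you later want to explain the differences.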